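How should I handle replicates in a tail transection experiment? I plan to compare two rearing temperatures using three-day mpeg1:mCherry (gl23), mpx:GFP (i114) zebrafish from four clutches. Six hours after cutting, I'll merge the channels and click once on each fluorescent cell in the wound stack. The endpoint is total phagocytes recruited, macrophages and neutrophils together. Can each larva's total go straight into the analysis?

Best answer: Before the statistics, consider whether reporter-defined counts measure what you want. A label shared with an unintended population causes trouble when it brings in cells that don't belong in the category being reported. Your red line does label some neutrophils at these wounds, so calling every red cell a macrophage would overstate macrophages.

But your category includes both types, and you click each cell once. A neutrophil contributes one to the total whether it is green or both green and red. The overlap can't change your comparison.

Use the totals as they are. Split each clutch between the temperatures, count blind within the same anatomical region, and enter one value per larva. Then test the temperature effect in a count model that accounts for clutch and rearing dish.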